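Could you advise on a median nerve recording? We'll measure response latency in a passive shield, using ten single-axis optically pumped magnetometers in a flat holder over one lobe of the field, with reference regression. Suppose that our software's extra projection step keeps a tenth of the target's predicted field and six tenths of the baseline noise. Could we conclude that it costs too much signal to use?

Shrinkage alone wouldn't convince me, since a subtraction pays whenever the background falls further than the response does. I take this step to be first-order homogeneous field correction. On small clusters it can discard half the amplitude and still help, because leftover interference is so much more uniform than the brain's field.

For that to work, a greater fraction of the response must survive than of the noise. Your flat holder points the sensors the same way, and they all see one lobe, so the response itself looks almost uniform. This is a geometry in which the correction can hurt, and your supposed fractions would settle it: 0.1 divided by 0.6 leaves a sixth of the original signal-to-noise ratio. Your conclusion would be sound, so measure latency from the filtered, reference-regressed averages.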